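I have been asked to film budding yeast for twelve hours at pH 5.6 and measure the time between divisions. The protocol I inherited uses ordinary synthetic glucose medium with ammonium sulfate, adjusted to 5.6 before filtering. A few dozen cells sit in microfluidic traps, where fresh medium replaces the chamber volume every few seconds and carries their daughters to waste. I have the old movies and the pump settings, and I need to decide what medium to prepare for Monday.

My question is whether acid can accumulate. In a batch flask, ammonium use drives pH down, and I would use 2.5 g/L each of ammonium sulfate and urea with very dilute citrate-phosphate, since urea alone or heavy buffering near neutrality can delay growth.

Here, the medium is replaced within seconds, so acid from these few cells washes away and they experience the pH of the feed. I will make the ordinary ammonium medium, confirm that the reservoir reads 5.6, check the flow and start filming.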